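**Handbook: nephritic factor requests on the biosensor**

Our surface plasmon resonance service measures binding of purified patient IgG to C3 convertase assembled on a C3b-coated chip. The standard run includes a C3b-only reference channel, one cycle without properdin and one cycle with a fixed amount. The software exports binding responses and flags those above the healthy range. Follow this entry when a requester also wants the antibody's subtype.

1. **Release the standard run as binding values only.** Two positive flags do not establish independence, because antibodies can still bind with some properdin present even though it suppresses their activity in serum.

2. **Obtain two-step hemolytic time courses with and without properdin blockade.** This comparison determines the subtype. Use equal parts patient and normal serum to replenish C3.

3. **Score each arm after its control returns to background.** This happens later under blockade. Divide lysis by that of matching pooled serum, and require more than the healthy mean ratio plus three standard deviations.

4. **Name the pattern.** Stabilization requiring properdin is dependent, stabilization requiring blockade is inhibited, and stabilization in both arms is independent.

5. **Verify with IgG in normal and properdin-depleted serum.** Compare strengths, because inhibited IgG can retain slight activity in normal serum.

6. **Titrate properdin on the chip from zero through 0.5–4 µg/mL and beyond.** Independent antibodies also lose binding, so compare half-maximal inhibition with functionally typed IgG. ELISA estimates are provisional and may not transfer to this instrument.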